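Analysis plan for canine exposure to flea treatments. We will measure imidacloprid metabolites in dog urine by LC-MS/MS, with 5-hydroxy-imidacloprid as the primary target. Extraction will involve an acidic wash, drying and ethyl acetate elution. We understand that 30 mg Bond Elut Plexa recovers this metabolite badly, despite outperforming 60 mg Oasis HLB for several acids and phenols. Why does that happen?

For reasons that remain unexplained, Plexa loses most urinary 5-hydroxy-imidacloprid under this protocol. HLB recovers it completely, although it loses about nine-tenths of 4′-hydroxy-3-phenoxybenzoic acid. Chemical class alone does not predict the better cartridge.

We will therefore test every target on both sorbents in pooled dog urine. Triplicates will be spiked either before loading or between elution and evaporation, and the ratio of their mean areas, earlier over later, multiplied by 100, will give percent recovery. We will adopt HLB provided that our primary target comes through at close to 100%.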